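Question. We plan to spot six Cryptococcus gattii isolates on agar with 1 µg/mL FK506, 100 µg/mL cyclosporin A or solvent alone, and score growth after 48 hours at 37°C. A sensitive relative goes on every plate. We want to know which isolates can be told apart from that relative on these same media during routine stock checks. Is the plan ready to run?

Model answer. Spoiled drugs might make everything grow, but the sensitive relative would expose that.

More interesting is that both tests require a compound to work inside a cell, so one obstacle could weaken both. Likewise, every slice of an eye scan can show the same false gap when collagen alters the light's polarization. In tolerant C. gattii, both drugs can do less damage than deleting their target, calcineurin, probably because inhibition is incomplete.

That misleads only when growth is used to infer dependence on calcineurin. Here, growth on these media is itself the property wanted. An isolate that escapes inhibition is just as recognisable as one that needs little calcineurin. Run the plan unchanged, and list the isolates that grow where the relative stops.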